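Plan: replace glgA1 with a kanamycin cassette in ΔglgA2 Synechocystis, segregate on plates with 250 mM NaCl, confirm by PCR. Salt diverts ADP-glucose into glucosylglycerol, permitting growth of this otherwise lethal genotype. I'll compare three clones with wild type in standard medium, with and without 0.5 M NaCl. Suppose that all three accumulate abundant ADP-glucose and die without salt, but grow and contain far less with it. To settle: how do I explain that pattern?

The obvious reading is that ADP-glucose becomes harmful when the cell keeps making it but cannot use it. GlgC produces it from glucose-1-phosphate and ATP, and deleting both glycogen synthases removes its main consumer. Salt activates glucosylglycerol-phosphate synthase, which uses ADP-glucose and glycerol-3-phosphate to make the osmolyte precursor. This drains the pool and releases ADP for reuse.

What could undo that reading is selection during segregation. A genotype this harmful favours suppressors, and reducing or losing GlgC would be an easy escape. PCR at the glgA loci would not reveal that change. Could these clones be suppressors whose behaviour hides the real phenotype?

Such a clone would make little ADP-glucose and survive in standard medium. If it lacked GlgC altogether, it would also be impaired in making glucosylglycerol and should cope less well with salt. These clones do the opposite: all three accumulate abundant ADP-glucose, die without salt and grow at 0.5 M NaCl. The pool itself shows that GlgC is active. Segregating on 250 mM NaCl also relieved much of the pressure to lose it. Even a partial reduction in GlgC would soften the phenotype, so it could not account for the accumulation and death seen here. Suppression does not explain this pattern.

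The metabolic explanation holds. Without glycogen synthases, ADP-glucose builds up as a dead-end product and the cells die, probably because adenine nucleotides and phosphate are tied up in it and energy metabolism suffers. Wild type avoids this by passing the glucose into glycogen. The double mutant is conditionally lethal, and salt rescues it by opening a second outlet for ADP-glucose through glucosylglycerol synthesis, which accounts for both the smaller pool and the restored growth.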